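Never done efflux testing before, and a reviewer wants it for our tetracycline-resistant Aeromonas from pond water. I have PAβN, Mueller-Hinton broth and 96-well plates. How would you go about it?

I would measure tetracycline MICs by broth microdilution with and without PAβN. A drop of fourfold or more is the usual evidence for an efflux contribution.

First check that your isolates tolerate PAβN alone. A typical working concentration is 20 to 25 µg/mL, which should be at most a quarter of its own MIC and leave growth unaffected.

Using cation-adjusted Mueller-Hinton broth, prepare paired twofold series of fresh tetracycline, covering final concentrations of 0.5 to 256 µg/mL, and add PAβN to one. Inoculate to about 5 × 10^5 CFU/mL in 100 µL and read after 16 to 20 hours at 35 °C, or 24 to 28 hours at 28 °C for isolates that prefer it cooler. Include growth, sterility, solvent and PAβN-only wells, plus E. coli ATCC 25922 and ideally a susceptible Aeromonas, extending the range lower for those two. Protect the tetracycline from light and repeat on three days.

PAβN also permeabilises the outer membrane, so check whether any shift survives adding 1 mM magnesium sulfate, and describe it as consistent with efflux. A negative result does not exclude efflux, because PAβN mainly targets RND pumps, whereas resistant Aeromonas often carry Tet(A) or Tet(E), which belong to another family. PCR for those two genes is cheap and would help answer the reviewer either way.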